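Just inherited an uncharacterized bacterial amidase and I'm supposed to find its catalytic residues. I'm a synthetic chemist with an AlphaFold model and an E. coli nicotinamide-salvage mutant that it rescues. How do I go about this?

Use the model to shortlist residues, mutate them, and test for loss of rescue.

1. Search the model with Foldseek and overlay ligand-bound relatives. Rescue suggests a PncA-type nicotinamidase, so look for a Cys, Asp and Lys triad beside a metal site, typically an Asp and two His. Your model may lack the metal.

2. Choose six to ten conserved pocket residues. Order alanine variants in the existing vector, plus Cys to Ser for the suspected nucleophile. Buying sequence-verified plasmids saves learning cloning. Include a His tag, checking that tagged wild type still rescues.

3. Grow three colonies of each permissively, wash twice, and spot tenfold dilutions on minimal medium with nicotinamide as the sole NAD precursor. Include wild type, empty vector and a nicotinic acid plate, where everything should grow. Cells need relatively little NAD, so excess enzyme can hide defects, possibly even loss of the nucleophile. If your promoter is inducible, plate with and without inducer, and score at the lowest level where wild type rescues, which may be zero. Variants that grow only with more inducer count as failures.

4. Purify the failures on nickel resin and compare their melting temperatures with wild type, since misfolding also abolishes rescue.

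5. Measure nicotinamide hydrolysis by HPLC or ammonia release. A folded variant with a hundredfold or greater drop in kcat is a strong catalytic candidate, though metal loss can do this too, so check by ICP-MS.

If no known family matches, map conservation with ConSurf and scan the polar residues in the most conserved pocket.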